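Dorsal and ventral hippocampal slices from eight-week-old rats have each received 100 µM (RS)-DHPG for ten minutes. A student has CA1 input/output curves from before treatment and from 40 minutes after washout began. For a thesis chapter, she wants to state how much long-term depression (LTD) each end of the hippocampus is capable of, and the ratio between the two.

Start with what determines one slice's response. Depression grows with concentration C towards a maximum M:

LTD = M × C^h / (EC50^h + C^h).

Measured LTD approximates M only when C greatly exceeds the EC50, which is roughly 120 µM dorsally and 70 µM ventrally. Taking the Hill slope h as 1 for illustration, 100 µM recruits 100/220 of the dorsal maximum and 100/170 of the ventral maximum. Both capacities are thus underestimated about twofold, and unequally, which distorts their ratio. At 1 mM, both fractions reach about nine-tenths.

It follows that she needs about 1 mM, with a higher dorsal concentration to check the plateau. Because these EC50 values have little replication, she should estimate her own, treating separate slices with vehicle, 10, 30, 100, 300 and 1,000 µM, plus 3 mM dorsally.

She should calculate LTD as the percentage decrease in the gradient of EPSP slope against fibre volley amplitude, then fit the equation with h free. The ratio of fitted maxima answers her question once both are well constrained and each region's top two concentrations agree.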